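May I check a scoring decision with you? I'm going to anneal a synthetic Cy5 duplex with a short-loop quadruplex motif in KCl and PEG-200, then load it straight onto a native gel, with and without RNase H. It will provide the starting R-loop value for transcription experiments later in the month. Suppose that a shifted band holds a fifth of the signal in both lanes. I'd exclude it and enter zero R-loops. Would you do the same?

I would. An R-loop needs RNA, and your sample is synthetic DNA that hasn't been transcribed.

Discarding a band because it survives RNase H becomes risky after T7 transcription of duplexes like this one. At that stage, R-loops with short-loop DNA quadruplexes can partly persist through a mild digest, and ignoring them lowers the apparent yield. Labs don't all see the same persistence, so check your digest for completeness when you reach those experiments. It has no bearing on this baseline, where no enzyme dose or incubation time could reveal an R-loop.

Your annealing conditions favour quadruplex folding, so folded DNA is the likely source of the shift, but the zero holds whatever its exact structure. You don't need nucleotide analogues or a stronger digest to justify it.

Run the two lanes as intended, measure the band against total lane fluorescence, and note its position for later comparison. Record the 20% as shifted DNA without RNA, and enter 0% R-loops.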